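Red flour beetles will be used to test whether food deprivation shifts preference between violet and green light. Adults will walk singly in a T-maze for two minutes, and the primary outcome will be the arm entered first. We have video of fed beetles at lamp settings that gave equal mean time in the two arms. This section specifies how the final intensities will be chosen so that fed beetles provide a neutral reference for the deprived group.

A beetle accumulates time in an arm by entering it and then remaining there. Ignoring switches, equal time requires pV × dV = pG × dG, where p is the fraction entering violet or green and d is their mean stay. Adjusting lamps to equal time therefore tends to dim the colour that holds beetles longer until it loses the first choice. If stays were twice as long, it would receive only about a third of first entries. Our existing settings thus cannot be assumed neutral.

Calibration will use first entry within two minutes, exactly as the main experiment does. We will begin by presenting each colour alone and recording the proportion of entrants that leave. Unequal proportions will be treated as a warning that entry and time have different balance points.

Fed beetles will then be tested at several violet-to-green ratios. We will fit both the violet-first fraction and the index (tV − tG)/(tV + tG), where t is time in an arm, against log ratio. The working ratio will be the one giving a violet-first fraction of 0.5.

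That ratio will be accepted only if the 95% confidence interval in fresh beetles lies wholly between 0.40 and 0.60. We will separately plot the fraction in each arm every second, looking for curves that diverge and then cross, which indicate opposing biases.

If the two criteria disagree, we will not seek a compromise intensity, since reducing one bias would probably increase the other. We will change the colour pair or compare deprived beetles with the measured first choices and time courses of fed controls. Both groups will receive identical light exposure, because exposure alone can alter preference.

The explanation based on stay length is unproven and may not apply to these beetles. Matching on first entry is also untested. It should leave excess time in the colour with longer stays, which the confirmation recordings will let us check.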